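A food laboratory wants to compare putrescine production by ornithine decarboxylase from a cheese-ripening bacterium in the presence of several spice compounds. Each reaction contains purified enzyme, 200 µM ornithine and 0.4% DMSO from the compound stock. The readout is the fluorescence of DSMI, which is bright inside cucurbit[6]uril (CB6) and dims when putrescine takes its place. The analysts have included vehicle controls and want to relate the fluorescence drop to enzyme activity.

Fluorescence tracks the amount of CB6 holding dye, so every guest belongs in the calculation. At equilibrium, that fraction is D/(1 + D + P + S), where D, P and S are the free concentrations of dye, putrescine and DMSO, each multiplied by its association constant.

Initially P is zero. Treating D as constant, the signal relative to a solvent-free well is 1/(1 + S/(1 + D)). Because S is proportional to solvent concentration, this becomes 1/(1 + DMSO%/h), where h is the percentage that halves the signal, roughly 0.056.

Saturating putrescine can remove only the signal that remains. At 0.4% DMSO, the available drop is therefore about an eighth of normal, in samples and vehicle controls alike. Retaining over nine tenths requires about 0.005% or less.

It follows that the analysts should use aqueous stocks, or react without reporter and dilute timed aliquots into it by at least 0.4/0.005 = 80-fold. Putrescine then cannot exceed 2.5 µM, so matched standards must establish detectability. Enzyme-free wells will reveal whether the spice compounds also compete. Evidence for h is limited, and it varies with reporter and buffer, so it should be measured by DMSO titration.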